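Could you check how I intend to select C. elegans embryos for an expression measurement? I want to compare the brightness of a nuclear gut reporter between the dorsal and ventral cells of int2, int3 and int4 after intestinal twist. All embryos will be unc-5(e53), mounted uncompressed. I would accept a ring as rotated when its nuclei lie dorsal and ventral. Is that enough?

Select rings by their dorsal and ventral nuclei, just as you propose. That criterion can mislead in unc-6, unc-40 and madd-2 mutants, where an unknown share of defective rings have normal-looking nuclei and membrane outlines are needed. Your embryos are all unc-5(e53). Although UNC-5 is a netrin receptor, int2, int3 and int4 rotate normally in this mutant, so there is no rotation defect for the nuclei to conceal. Match the embryos for stage, confirm which side is dorsal, and go ahead with your brightness measurements.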